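Splitting an essential yeast gene between two plasmids tests whether its protein works in pieces. Such cells can grow slowly, and one night without selection can bring back the whole protein, probably because recombinants outgrow them.

Hamster cells lacking certain surface sugars serve as binding controls, yet sugar-making cells of unknown origin can overrun a stock within weeks. In both cases, growth replaces the intended cells.

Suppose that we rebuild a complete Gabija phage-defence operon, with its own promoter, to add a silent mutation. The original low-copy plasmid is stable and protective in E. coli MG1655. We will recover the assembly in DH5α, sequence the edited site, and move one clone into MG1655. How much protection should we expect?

Here too, something potentially costly is propagated before testing, and any variant rid of the cost can prevail. If DH5α tolerates the operon poorly, broken copies will be favoured, like the recombinant yeast. Protection should match the original, but might vanish, wrongly implicating the silent change.

For Gabija this is only a suspicion. However, assemblies of one BREX defence operon come back inactivated from the cloning strain DH10B, probably through selection, while direct transformation into its assay strain, ER2683, gives correct clones. Transform straight into MG1655 and sequence several whole plasmids. If any host returns assorted inactivating changes, replace it before screening more colonies.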